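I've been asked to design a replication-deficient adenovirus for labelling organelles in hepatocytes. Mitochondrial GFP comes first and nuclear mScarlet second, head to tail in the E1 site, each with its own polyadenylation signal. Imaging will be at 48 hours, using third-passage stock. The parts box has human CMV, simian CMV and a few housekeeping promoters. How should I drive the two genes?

If I take both CMVs, the GFP gene will sit between two cousins pointing in one direction, in a genome that has to multiply many times and has no use for GFP. Repeats arranged like that can recombine and remove the DNA separating them. Divergence needn't prevent it, because an average identity hides short conserved patches, and those probably suffice.

So I would lose the mitochondrial label and keep the nuclear one under a hybrid promoter. Red nuclei would tell me that transduction had worked, and I might read faint green as low mitochondrial content. Neither plasmid sequencing nor titre would correct me.

Is 61% identity low enough to escape? No: human and simian CMV can recombine in an adenovirus so readily that the gene between them is almost gone by passage three. The evidence is slim, but it offers no safe threshold.

I'll pair human CMV with human EF1α and accept some loss of brightness. Since each new construct needs verifying, I'll also digest DNA from the purified imaging stock alongside the plasmid, looking for new bands or a weakened GFP fragment relative to the backbone.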